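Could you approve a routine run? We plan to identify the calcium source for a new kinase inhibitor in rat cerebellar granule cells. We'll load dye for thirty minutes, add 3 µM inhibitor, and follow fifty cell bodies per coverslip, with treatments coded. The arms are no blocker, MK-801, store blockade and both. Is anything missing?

You have four arms but only one vantage point. Whatever is invisible from there is invisible in every arm, so consistency will feel more convincing than it should. Yeast researchers can miss a change in cell shape with three separate assays, simply because each detects only death or stalled growth.

Your arms all detect only somatic calcium. In these neurons, that signal can be fully store-dependent and indifferent to MK-801 while a compound causes sizeable NMDA receptor influx, probably into neurites. You could report one source where there are two.

Keep the arms, but add concentrations on either side, say 1 and 10 µM. Focus so that neurites are visible, and give them their own mask alongside somatic and whole-field ones. Before excluding NMDA receptors, measure ten-minute ⁴⁵Ca uptake in the same arms. Subtract a matched inhibitor-free control from each, because MK-801 alone can lower basal uptake and store blockers can raise it.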